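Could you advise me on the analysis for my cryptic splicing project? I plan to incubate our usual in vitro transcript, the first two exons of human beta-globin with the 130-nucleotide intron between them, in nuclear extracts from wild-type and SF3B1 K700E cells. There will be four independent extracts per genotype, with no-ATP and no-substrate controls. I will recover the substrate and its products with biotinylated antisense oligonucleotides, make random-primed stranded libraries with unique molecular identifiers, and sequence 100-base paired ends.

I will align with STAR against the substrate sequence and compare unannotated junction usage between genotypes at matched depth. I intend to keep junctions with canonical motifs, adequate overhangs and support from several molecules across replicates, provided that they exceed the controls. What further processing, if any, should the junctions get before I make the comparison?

Your substrate makes this a much simpler problem than finding cryptic junctions across a transcriptome. There is one short intron and a known reference, so there is little room for misplaced alignments, and 100-base paired reads should span the junctions comfortably.

The artifact I would think about first is reverse transcriptase jumping across folded RNA and leaving a deletion that resembles splicing. It can be reproducible, so replication alone would not remove it. However, such jumps seldom land on canonical motifs, and those arising from the precursor should also appear without ATP. Your filters cover both points. Endogenous globin RNA would show up in the no-substrate control, and the molecular identifiers stop one amplified molecule from posing as many.

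Lariats deserve a thought because your capture may recover them, and reverse transcriptase sometimes reads through the branch. Those reads join the end of the intron to its beginning in an inverted order. Against a linear reference, STAR should clip them, reject them or treat them as chimeric, so I would not expect them in the ordinary junction table.

It is tempting to tidy further by merging nearby junctions or raising the support threshold. A modest threshold removes stray errors, but past that point you increasingly remove rare, real products. Merging is particularly unhelpful here, because K700E tends to favor acceptors only about 10 to 30 nucleotides upstream of the usual one. Your reads can resolve those sites, and collapsing them could erase the effect. Whether this particular intron offers a suitable alternative acceptor is less certain, so a negative result would speak only for this substrate.

I am fairly confident that the junctions need no further processing, so go ahead with the filters you have. In the comparison itself, express each junction as a fraction of all spliced molecules from that extract, with the four extracts per genotype as your replicates. Extracts differ in activity, and at equal total depth a more active one could otherwise appear more error-prone simply because it has spliced more RNA during the incubation.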